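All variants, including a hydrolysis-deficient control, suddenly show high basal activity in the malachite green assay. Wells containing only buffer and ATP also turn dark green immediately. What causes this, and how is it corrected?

Free phosphate is contaminating a reagent, most likely the ATP, since the color appears without enzyme. ATP stocks hydrolyze with warm or acidic storage and repeated thawing. The next suspect is phosphate in the buffer, water or detergent-washed glassware, followed by a deteriorated color reagent.

To distinguish them, add the reagent to ultrapure water, buffer alone, current ATP in water and fresh ATP in water. If only the current ATP turns green, replace it. If the buffer does, remake it in new plasticware, checking that no component contains PBS. If water does, try another water source and then fresh reagent.

Prepare high-purity ATP at 100 mM, adjust it to pH 7 and freeze single-use aliquots. Just 1% hydrolysis of 1 mM ATP gives 10 µM phosphate, so if even fresh ATP reads high, dilute reactions to about 0.25 mM ATP or less before detection.

The acidic reagent also hydrolyzes ATP, although this causes gradual darkening. For a homemade reagent, adding sodium citrate to about 3% a minute after the dye, then reading at a fixed time, limits this.

Repeat the affected plates, because such dark blanks cannot be reliably subtracted. Include phosphate standards and an enzyme-free blank, and check that the hydrolysis-deficient control is back near background.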